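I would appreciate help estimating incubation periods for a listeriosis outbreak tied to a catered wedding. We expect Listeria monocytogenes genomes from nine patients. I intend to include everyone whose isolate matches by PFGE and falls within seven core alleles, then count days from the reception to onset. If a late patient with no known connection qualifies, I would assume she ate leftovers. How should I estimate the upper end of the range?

Settle her membership first, because including her wrongly stretches the range. Unlinked PFGE matches can be closer to outbreak isolates than some members are to each other, misleading cutoffs, core genome UPGMA and minimum spanning trees. This is known in sequence type 5, so allow for it here.

Define the clade by neighbor joining on assembly-based or summary allele calls, including unrelated matches and a same-sequence-type outgroup. Confirm with a whole-genome SNP phylogeny, and interview her. Use her onset only with confirmed clade membership and a documented exposure, counting from when she ate the food.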